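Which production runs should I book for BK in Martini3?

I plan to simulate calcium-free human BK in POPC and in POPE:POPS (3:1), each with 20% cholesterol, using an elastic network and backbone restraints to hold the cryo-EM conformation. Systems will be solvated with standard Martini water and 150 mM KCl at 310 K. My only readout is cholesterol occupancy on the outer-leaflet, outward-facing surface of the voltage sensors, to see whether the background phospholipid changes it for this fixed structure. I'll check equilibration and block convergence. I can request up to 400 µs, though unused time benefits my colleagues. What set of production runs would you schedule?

The booking depends on the slowest process that affects your readout. For a channel this large that would normally be conformational change, but you have restrained it away deliberately. What remains is lipid mixing and cholesterol exchange at an exposed surface, which in Martini generally take nanoseconds to a few microseconds. A deeply buried pocket could justify far longer runs, but you aren't measuring one.

An apparent phospholipid effect could come from cholesterol that happened to start beside a sensor and stayed there. Equally, two membranes could agree just because they inherited the same starting placement. Independently built replicas take care of both possibilities, and each tetramer gives you four sensors to compare. Persistent trapping is unlikely on this surface and would show up as disagreement among them.

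Cholesterol also flips between leaflets, so outer-leaflet occupancy could shift because the outer leaflet holds more of it overall. With symmetric starting compositions I would expect little imbalance, and flipping is fast enough in Martini to settle within the early microseconds. Any lasting redistribution is part of the occupancy you asked about, so it doesn't call for extra simulations. As for the POPE:POPS membrane being more tightly packed, it should remain fluid at 310 K with 20% cholesterol. Somewhat slower diffusion there won't change the required sampling by an order of magnitude.

I would book four independently built replicas of 10 µs for each composition, making 80 µs of production, with about 2 µs of equilibration before each run. That comes to 96 µs altogether and gives 160 µs of accumulated sensor sampling per membrane. Average the four sensors within each run and calculate uncertainty across runs, since sensors sharing a bilayer aren't fully independent. I'm fairly confident this will pass your planned convergence checks and resolve any difference large enough to deserve interpretation in a coarse-grained model. The remaining 300 µs or so can go to your colleagues.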